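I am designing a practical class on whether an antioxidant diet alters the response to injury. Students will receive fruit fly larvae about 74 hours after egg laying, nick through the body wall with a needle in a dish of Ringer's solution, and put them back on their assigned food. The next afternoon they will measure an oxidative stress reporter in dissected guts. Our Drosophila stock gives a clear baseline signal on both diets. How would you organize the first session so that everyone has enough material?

A larva's body is under pressure, so a hole in its wall gives the organs a way out. In watery solutions such as Ringer's, expect gut and fat body to push through regularly, even in careful hands. Your students could end up short of specimens or measuring stress in mechanically damaged guts.

Build the session around wounding in mineral oil, which helps the organs stay in place. Give each pair an ice bucket, a fine tungsten needle, and a pad of about eight parafilm sheets carrying 50 µL of oil. Have them cover the larvae completely and make one lateral puncture in the seventh or eighth abdominal segment. The pad then goes on ice for ten minutes, with the animals still immersed. Uninjured groups from both diets get the same bath and chilling. Students should return only larvae without protrusions to food, and look for a melanized clot before dissecting an injured one.

There are no measured yields to plan from. Rehearse once, tally intact larvae and overnight survivors, and use those counts to decide how many each pair needs.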